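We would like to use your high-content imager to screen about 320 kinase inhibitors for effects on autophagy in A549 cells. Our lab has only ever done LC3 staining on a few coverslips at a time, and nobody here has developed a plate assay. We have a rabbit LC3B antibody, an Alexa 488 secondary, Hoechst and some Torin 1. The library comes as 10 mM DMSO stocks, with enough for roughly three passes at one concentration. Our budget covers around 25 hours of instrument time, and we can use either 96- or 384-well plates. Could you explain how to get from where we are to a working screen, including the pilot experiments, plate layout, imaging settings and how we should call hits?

I would screen in 384-well plates at 1 µM for 4 hours, once alone and once with bafilomycin A1 (100 nM, final 2 hours), saving the third pass for confirmation. You will need to buy bafilomycin, which distinguishes induction from blocked degradation, and a far-red whole-cell stain for segmentation.

Pilot in black, optical-bottom plates, seeding 1,500 to 3,000 cells in 40 µL to reach about 70% confluence the next day. Compare cold methanol with paraformaldehyde/digitonin, and antibody at 1:200 to 1:1,000. Test DMSO and 250 nM Torin, each with and without bafilomycin. Check which way Torin moves the signal before setting control limits. A rise is usual, but where basal flux is high, mTOR inhibition can lower puncta by speeding their clearance. Then run a control plate on two separate days, aiming for Z′ above 0.4 in each arm before using the library. If washing strips cells or pipetting is inconsistent, use 96-well plates, about six per pass.

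Split each pass across two plates, with 160 compounds each. Fill the outer two rows and columns with medium, and scatter controls among the remaining 80 wells: 32 DMSO and 16 each of Torin, bafilomycin and both. Use an intermediate dilution and match DMSO at 0.1% throughout. Letting freshly seeded plates sit at room temperature for 30 minutes reduces edge effects.

Image at 40×, confocal if available, with autofocus and fixed, unsaturated exposures. Start with six to nine fields, aiming for 200 cells per well. Assuming 1 to 2 hours per plate, allow 6 hours for pilots, 8 for screening, 6 for confirmation and 5 spare.

Measure puncta number and total puncta area per cell, then calculate robust z-scores against each plate's matching controls. Take scores beyond ±3, flag cell loss above 30%, and inspect images for fluorescent compounds. Increases with bafilomycin suggest induction, increases only without it suggest blocked degradation, and decreases with it suggest inhibited formation. Decreases only without it may mean faster clearance, so keep those too. Retest hits in triplicate dose responses, then confirm by LC3 and p62 blotting, since many kinase inhibitors disturb lysosomes nonspecifically.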